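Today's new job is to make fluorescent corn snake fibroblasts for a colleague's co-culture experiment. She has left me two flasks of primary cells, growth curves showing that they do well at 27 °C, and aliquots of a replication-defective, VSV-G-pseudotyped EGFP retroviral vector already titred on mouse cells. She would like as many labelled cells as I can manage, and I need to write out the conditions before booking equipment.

Mammalian retroviral vectors deliver poorly at the cool temperatures these cells grow in, so infecting at 27 °C would probably waste her aliquots. I will book the 37 °C incubator in our biosafety level 2 room for just the 12–20 hours of exposure, then replace the medium and resume cool culture. Evidence for this is limited, and snakes may tolerate less than sea turtles. I will first try equal doses at 27, 30 and 37 °C beside vector-free controls, and keep whichever yields the most green cells that divide again.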